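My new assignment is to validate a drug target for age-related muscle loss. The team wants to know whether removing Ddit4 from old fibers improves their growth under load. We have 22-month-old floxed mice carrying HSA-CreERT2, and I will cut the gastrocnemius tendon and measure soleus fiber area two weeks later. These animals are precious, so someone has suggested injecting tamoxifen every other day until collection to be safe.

Those extra injections could point us at the wrong cell. Even old satellite cells respond to load, and their daughters seem to become targets for this Cre while differentiating, probably before fusing. I'll dose for five days, wait a fortnight, operate, and leave tamoxifen out from then on. Fusion may bring some Ddit4 back, so I'll quantify it inside fibers with RNA probes and won't reject the target if much has returned. The case for this is thin and other groups' experience varies, so I'll look for recombination in differentiating cells sorted on day 4.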